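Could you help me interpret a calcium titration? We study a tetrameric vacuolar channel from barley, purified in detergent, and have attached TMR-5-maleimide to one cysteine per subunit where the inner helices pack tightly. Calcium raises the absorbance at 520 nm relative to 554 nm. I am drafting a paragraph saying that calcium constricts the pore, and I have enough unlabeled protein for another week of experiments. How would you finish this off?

That band arises when two rhodamines stack face to face, which takes both closeness and freedom to turn. Tight helices can prevent alignment, so your pore might actually be widening. This reversal is thinly documented, so check the band against known open and shut forms.

Repeat the titration at 0.08 and 0.5 dye per subunit, recording anisotropy, (IVV − G·IVH)/(IVV + 2G·IVH), where G = IHV/IHH. Nearby dyes exchange energy, lowering this value. If sparse-sample anisotropy and all lifetimes hold steady, a fall at heavy labeling supports constriction, while a rise supports widening.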